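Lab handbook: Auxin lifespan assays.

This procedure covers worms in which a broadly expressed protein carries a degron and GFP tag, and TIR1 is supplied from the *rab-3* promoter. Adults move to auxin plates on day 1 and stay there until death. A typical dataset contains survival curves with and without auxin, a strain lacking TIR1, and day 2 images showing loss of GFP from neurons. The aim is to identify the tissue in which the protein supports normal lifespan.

Most people would first compare the curves and credit any difference to neurons. However, degradation follows TIR1 wherever it appears, and *rab-3* transgenes can become active in the intestine from about adult day 5. The strain lacking TIR1 cannot detect this. Evidence comes from a few reporter and RNAi lines, so test your TIR1 line directly.

1. Image a promoter reporter on days 1, 5, 10 and later, beside age-matched nontransgenic worms, because gut autofluorescence rises with age.
2. Quantify the tagged protein in intestine, hypodermis, muscle and neurons at those ages, with and without auxin. This matters most, since barely detectable TIR1 may still deplete it.
3. Repeat the measurements and lifespans without TIR1 to identify effects of auxin itself.
4. Deplete the protein with intestinal TIR1 and confirm its loss. A matching lifespan change means the gut could account for the result, while no change strengthens the case for neurons.
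5. Assign the effect to neurons only if depletion stays there or other tissues are excluded. Otherwise report "TIR1-expressing cells, possibly including aged intestine."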